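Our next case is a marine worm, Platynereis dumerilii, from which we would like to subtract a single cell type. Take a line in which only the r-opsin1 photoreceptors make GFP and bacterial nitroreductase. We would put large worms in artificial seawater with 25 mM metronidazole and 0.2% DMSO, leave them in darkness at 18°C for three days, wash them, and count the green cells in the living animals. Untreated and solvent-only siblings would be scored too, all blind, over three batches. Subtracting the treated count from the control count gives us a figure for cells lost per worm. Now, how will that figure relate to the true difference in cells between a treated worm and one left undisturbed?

Let's write the true difference as green cells lost plus any other cells lost. We only count the first term, so we need to size the second.

First we check the supply. At 25 mM we have about 4.3 g of metronidazole per litre, below its water solubility of roughly 10 g per litre. A small, uncharged molecule should cross a millimetre of worm within hours, against 72 hours of exposure. Each millilitre holds 25 micromoles, while even a thousand photoreceptors amount to only about a nanolitre of cytoplasm, so they won't exhaust the bath.

Could that much drug kill ordinary cells? It becomes strongly toxic when its nitro group is reduced. Aerated animal cells do this poorly, and oxygen reverses the first one-electron step, whereas the bacterial enzyme bypasses that protection. The dose is high, and some stress or slowed growth is possible, but widespread killing is unlikely in well-aerated worms that remain healthy. Drug-treated nontransgenic siblings, stained for cell death, would check this directly, which solvent controls cannot do.

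Could the activated product kill neighbours? To double our figure, each dying photoreceptor would have to take one with it. But the reactive intermediates are short-lived and largely consumed in the cell that makes them, and whatever escapes is rapidly diluted. We should expect little bystander loss.

Finally, we compare clearance with our counting time. Cell death and removal generally take hours to a couple of days, so three days is reasonable. A few lingering green corpses would make us slightly underestimate the loss, and counting only intact cells limits that.

We therefore expect the subtraction to approximate the true number of cells lost, with those cells being essentially the r-opsin1 photoreceptors. It measures that cell type directly, and there is no good reason to expect a large hidden loss of others.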